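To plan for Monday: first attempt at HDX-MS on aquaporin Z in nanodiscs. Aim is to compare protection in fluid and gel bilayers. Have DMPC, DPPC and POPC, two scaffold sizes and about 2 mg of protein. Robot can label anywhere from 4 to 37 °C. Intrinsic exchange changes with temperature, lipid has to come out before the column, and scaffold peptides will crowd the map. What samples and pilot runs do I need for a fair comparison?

I'll make the main comparison DPPC (gel) against POPC (fluid), both at 25 °C, so intrinsic exchange is identical. To separate phase from lipid chemistry, I'll follow with DMPC at 10 and 37 °C, using POPC at both as the temperature control.

I'll use the larger scaffold throughout, since the tetramer needs enough surrounding lipid to gel, and the nearest lipids may stay disordered regardless. I'll budget 0.3 mg for detergent mapping, 0.3 mg for assembly trials and 0.4 mg per lipid, leaving 0.2 mg spare. Assembly goes near each transition (POPC on ice), followed by affinity removal of empty discs and SEC. An embedded protein can lower the transition by roughly 10 °C by disrupting packing. Aquaporin Z may differ, so I'll confirm the phases with Laurdan melting curves on loaded discs and label colder if needed.

Monday's pilot is undeuterated digestion. I'll quench at pH 2.5 and 0 °C, compare cholate with DDM for disc disruption, add about 3 mg of zirconia beads for a minute, filter and inject 30 to 50 pmol onto pepsin. Empty discs will identify scaffold peptides. If overlap is bad, I'll use ion mobility or capture biotinylated scaffold. Then I'll check carryover with blanks and back-exchange with a maximally deuterated control.

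For labelling, I'll run 10 s, 100 s, 1,000 s and 10,000 s in triplicate, matching pD at each temperature. Intrinsic exchange changes about threefold per 10 °C, so 10 °C needs roughly 20 times longer than 37 °C, which I'll check with a spiked unstructured peptide.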